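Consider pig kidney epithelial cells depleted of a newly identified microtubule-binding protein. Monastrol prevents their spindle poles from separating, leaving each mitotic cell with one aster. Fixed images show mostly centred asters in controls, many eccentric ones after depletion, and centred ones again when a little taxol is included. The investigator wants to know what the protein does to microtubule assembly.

Aster shape reflects nucleation, elongation and microtubule survival together. Disturbing their balance in either direction may distort it. Taxol alters several aspects of dynamics, so rescue cannot identify the original disturbance. It follows that these images establish involvement only.

Direction requires measurements that rise or fall with assembly. Compare spindle regrowth after chilling, including time zero, and polymerise tubulin with and without purified protein. Slower regrowth after depletion plus enhanced polymerisation indicates a promoter, and the reverse indicates an inhibitor. Evidence for this ambiguity is slim and varies between laboratories, so check it this way in your cells.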